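Dear Mira,

A hasty reader of organoid work might decide that the location of the messenger cAMP never matters. Prolonged activation of a cAMP-making enzyme corrects a patterning defect whether the enzyme sits in cilia or cytosol. But sustained production possibly floods both compartments, concealing a real distinction.

Pharmacologists can be misled too. Plentiful copies of the spontaneously active receptor P2Y1 recruit their partner, arrestin, before any drug arrives, so an effective drug looks inert. With the receptor, and possibly in the organoids, too much of one component makes unlike conditions look alike.

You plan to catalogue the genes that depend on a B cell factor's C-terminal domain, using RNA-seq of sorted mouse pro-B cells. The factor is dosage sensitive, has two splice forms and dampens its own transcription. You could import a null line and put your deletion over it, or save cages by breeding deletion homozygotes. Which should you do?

Here the oversupply would come from the mutation itself. Removing such a domain can lift protein two- to threefold, probably because self-repression fails. Just as the drug's effect disappears among excess receptors, a gene's dependence on the domain could disappear behind extra weakened factor. Your list might be long and still incomplete.

Import the null now. You have no light or DNA dose to turn down, so gene copies must serve. Cross the two heterozygous lines, and keep a small intercross for homozygotes. Before sequencing, stain stage-matched cells with an antibody against a retained region, and choose the mutant closest to wild-type abundance. Expect deletion-over-null to win if homozygotes have twice the normal amount or more. If one copy undershoots, compare it with null heterozygotes too.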